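When you reconstitute thiopeptide biosynthesis in vitro, the order of enzyme addition can change the product. Thiomuracin and goadsporin form their azoles before their dehydroalanines, so you might expect adding enzymes in that order to give the same product as adding them together. With the wild-type lactazole precursor, LazA, staged addition instead gives macrocycles with one dehydration too many or too few.

Preinstalling the azoles with LazDEF does not block dehydration. If you follow with the dehydratase LazBF and withhold the macrocyclase LazC, you get mainly a peptide with all five free serines dehydrated, including Ser4, which is unmodified in lactazole A. Adding LazC afterwards gives mainly Dha4-lactazole, 18 Da lighter than the native compound. The same overdehydrated linear peptide forms, within a complex mixture, when the azole-forming enzymes and dehydratase act together without LazC.

If you instead add the dehydratase and LazC together after azole formation, overdehydration is suppressed, but you get Ser10-lactazole, which lacks one dehydration and is 18 Da heavier than the native compound.

Ring closure might compete with dehydration, so that LazC's timing sets how many serines react, although Ser10 might also react poorly once the neighboring oxazole has formed.

Whichever explanation holds, add LazB, LazC, LazD, LazE and LazF together from the start, with the Streptomyces tRNA-Glu and glutamyl-tRNA synthetase that LazB needs. Unlike either staged schedule, this selectively gives authentic lactazole A, with under 1% over- or underdehydrated products. For 2.5 µL of translation product, use 12.5 µL of a mix containing 2 µM each of LazB, LazC and LazF, 1 µM each of LazD, LazE and the synthetase, 10 µM tRNA, 10 mM MgCl2, 1 mM DTT and 5 mM ATP in 50 mM Tris, pH 8.0. Incubate for about 16 hours at 25 °C.

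To check, extract ion chromatograms at the native mass and one water on either side. The doubly charged ions are m/z 701.20 for lactazole A, 692.20 for Dha4-lactazole and 710.20 for Ser10-lactazole. Look for a native peak whose retention time and MS/MS fragments match an authentic standard, with negligible signal at the other two masses.

This dependence on schedule holds for wild-type LazA with recombinant enzymes in an E. coli-derived translation mixture. Whether it extends to variants, other pathways or living cells isn't established. Staging still has a place, since LazDEF followed by LazB and LazC efficiently matures most minimal-scaffold lactazole precursors with randomized inserts, though inserts containing serine or threonine can give mixtures, as known from a single sequence.

For a new precursor, split one batch among the three schedules, match the dehydratase exposure, and keep whichever gives the intended product most cleanly. For native lactazole A, add everything at the start.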